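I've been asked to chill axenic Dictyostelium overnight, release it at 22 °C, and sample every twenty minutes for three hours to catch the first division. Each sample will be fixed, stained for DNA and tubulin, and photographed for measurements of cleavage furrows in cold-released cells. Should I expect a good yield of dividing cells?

I'd be choosing my window by a visible event, straight after a synchronizing stress. That misleads when the event stands in for something that runs ahead of it, or when recovering cells stand in for ordinary ones. An M/S gene signature runs both risks. Transcripts peak before cells split, and cold probably distorts the first cycle, so those genes are better taken from 5–7 hours against 3 hours.

But my photographs record division itself, and cold-released cells are the intended subject. Nothing is serving as a proxy. Most cells divide within 2–3 hours, more tightly than in the second round, so I expect this window to give my best yield. I'll sample the first wave as planned.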